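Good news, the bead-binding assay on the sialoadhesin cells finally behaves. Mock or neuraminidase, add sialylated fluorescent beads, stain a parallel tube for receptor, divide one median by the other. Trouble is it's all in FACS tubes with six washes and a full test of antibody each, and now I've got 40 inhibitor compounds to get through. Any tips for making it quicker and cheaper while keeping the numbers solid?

Move it into 96-well V-bottom plates at about 50,000 cells per well. Do the mock and neuraminidase treatments in bulk, and stain for receptor once per batch with antibody titrated on both, often a quarter test or less. Every compound then shares that denominator.

Check your clone, though. Removing the cell's own sialic acids can brighten 7-239 staining without adding receptor, so dividing by it cancels part of the neuraminidase effect. If your receptor medians rise after treatment, try 7D2 for human sialoadhesin, confirming that it shifts little.

Try two washes after the beads, checking once against your tube protocol. Screen on neuraminidase-treated cells at two concentrations in duplicate, which fits on two plates. Give each plate matched vehicle wells and a blocking antibody or non-sialylated bead control, and calculate percentage inhibition between them, aiming for a Z′ above 0.5.

Save dose curves, mock cells and individual receptor stains for the hits. Keep a viability dye in, and resuspend the beads between additions, since settling causes drift across the plate.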